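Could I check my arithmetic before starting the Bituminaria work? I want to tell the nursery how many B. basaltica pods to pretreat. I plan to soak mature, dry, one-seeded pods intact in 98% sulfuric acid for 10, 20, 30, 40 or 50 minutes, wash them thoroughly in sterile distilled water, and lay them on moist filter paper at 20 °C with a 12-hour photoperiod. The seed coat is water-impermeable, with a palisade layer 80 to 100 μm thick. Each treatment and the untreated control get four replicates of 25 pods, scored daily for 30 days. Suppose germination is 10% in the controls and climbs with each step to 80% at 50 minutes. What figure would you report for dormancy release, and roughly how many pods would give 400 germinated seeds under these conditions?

Each treatment has 100 pods, so you have 80 germinating after 50 minutes against 10 without acid, a gain of 70 percentage points. If the 90 that failed in the control represent the dormant fraction, you have released 70 out of 90, or about 78%.

I do wonder whether the remaining 20% are still hard or were killed by the acid. But the acid has to get through both the pod wall and that palisade layer, and substantial embryo damage would tend to make germination level off or fall at the longer times. Yours rises at every step. Even if all the remainder were dead, the seeds that germinated have clearly lost their dormancy, and the nursery's yield would still be 80 per 100 pods. So that doesn't alter the order.

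With one seed per pod, the calculation is 400 divided by 0.80, which is 500. That is an average expectation, and an estimate from 100 pods has a 95% interval of roughly 71 to 87%. At the low end you would need about 565 pods.

I would report 80% germination after 50 minutes in acid versus 10% untreated, equivalent to release of about 78% of the initially dormant seeds. Tell the nursery that about 500 pods treated for 50 minutes should give 400 germinated seeds, or to treat about 570 if 400 is a firm minimum.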